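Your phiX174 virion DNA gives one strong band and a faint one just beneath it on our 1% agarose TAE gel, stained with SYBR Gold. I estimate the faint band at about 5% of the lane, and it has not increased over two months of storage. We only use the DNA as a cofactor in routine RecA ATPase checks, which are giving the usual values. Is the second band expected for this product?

Yes, a faint second band is normal for phiX174 virion DNA. Preparations consist mainly of circular single strands, usually with a small proportion of linear molecules, since a single backbone break is enough to open the circle. The linear form is the most likely identity of a band just beneath the main one, and about 5% is unremarkable.

It will not affect your RecA checks. RecA forms active filaments on both circular and long linear ssDNA, and the total nucleotide concentration is the same either way. An unchanged band over two months, together with your usual ATPase values, indicates that the stock is keeping well, so you can carry on using it without purification or further testing.

For long-term storage, keep it in small aliquots in TE at −20 °C to limit freezing and thawing. It would only be worth replacing if the lower band grew substantially or a smear developed beneath it.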